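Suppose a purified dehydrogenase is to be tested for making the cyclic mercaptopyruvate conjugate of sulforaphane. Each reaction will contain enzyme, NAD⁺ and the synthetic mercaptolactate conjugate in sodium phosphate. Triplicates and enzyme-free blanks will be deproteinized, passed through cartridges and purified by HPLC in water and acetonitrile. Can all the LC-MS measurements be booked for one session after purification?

A product measured only after workup may have been made from something else along the way. In extracts from beetles fed the cysteine conjugate, this very compound forms spontaneously from a 4-amino analogue, one dalton lighter, so its isolation does not prove transamination.

That route needs a nitrogen on the carbon that becomes position 4 of the ring. Mercaptolactate carries a hydroxyl there, and neither buffer nor solvents supply ammonia. Oxidizing it gives the keto compound, which closes directly to the hydroxy ring. There is no amino precursor to lose.

Book the single session. Purify reactions and blanks alike, and credit product above the blanks to the dehydrogenase.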